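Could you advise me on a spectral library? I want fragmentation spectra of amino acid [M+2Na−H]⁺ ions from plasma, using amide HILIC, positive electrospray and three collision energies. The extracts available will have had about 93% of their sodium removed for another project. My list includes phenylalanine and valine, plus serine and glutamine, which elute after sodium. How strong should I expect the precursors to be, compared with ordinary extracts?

The cleanup takes away something that your signal needs, but that also gets in the way of measuring it. When a crude sample hampers its own detection, having less of it can give more signal. Veterinary laboratories meet this when diluted DNA from sheep nasal swabs reveals infections that the undiluted, inhibitory extract misses.

For you, sodium supplies the adduct, but its broad band also suppresses ionization. If you considered only supply, you would predict weak precursors throughout and might reject perfectly useful extracts.

In fact, polar amino acids eluting after sodium can give larger [M+2Na−H]⁺ areas once over 90% of it is gone. Probably the residue is enough to form adducts, and the spray works much better. So expect serine and glutamine to gain, early and less polar phenylalanine to lose, and valine perhaps to stay level. The evidence is limited, so measure the sizes yourself. Before booking the full run, inject a desalted extract and a matched precipitated-only one, locate sodium at m/z 226.95, and compare absolute adduct areas. Then take each spectrum from whichever preparation gives the stronger precursor.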